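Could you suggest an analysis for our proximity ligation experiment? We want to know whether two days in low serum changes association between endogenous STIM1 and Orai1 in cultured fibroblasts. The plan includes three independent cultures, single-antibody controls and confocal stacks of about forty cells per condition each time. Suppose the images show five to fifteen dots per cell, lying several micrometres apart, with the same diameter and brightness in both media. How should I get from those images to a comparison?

The usual first choice is to count dots per cell, and here that is right. Counting can miss a response when proteins cluster, as when store depletion enlarges STIM1–Orai1 spots without detectably adding to them. That outcome varies between labs, which is why it pays to look at your own images. In the ones you describe, the dots are few, far apart and alike in diameter and brightness in both media. Their number therefore captures the difference in signal.

1. Stain both conditions and the single-antibody controls side by side in each experiment, using the same antibody dilutions and amplification time.

2. Choose fields using the nuclear or cell-outline channel, so that the dots don't influence your selection. Collect stacks through the whole cell at fixed, unsaturated settings.

3. Hide the condition names and outline each cell, leaving out any cut off by the image edge.

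4. Set one threshold for all images from an experiment and run particle analysis in Fiji. If you use projections, make them all the same way. Compare a few detection overlays with the raw images to see that each dot is picked up once.

5. Record the number of dots in each cell, and confirm that the complete assay gives clearly more than either antibody alone.

6. Average the cells within each condition for each independent culture. This gives three pairs of means. Cells sharing a coverslip are not independent replicates.

7. Subtract the normal-serum mean from the low-serum mean within each pair. Plot the pairs and give the average difference with its confidence interval.

Describe the result as a relative change in proximity signal, since the assay does not detect every protein pair. Go ahead with dots per cell as your readout.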